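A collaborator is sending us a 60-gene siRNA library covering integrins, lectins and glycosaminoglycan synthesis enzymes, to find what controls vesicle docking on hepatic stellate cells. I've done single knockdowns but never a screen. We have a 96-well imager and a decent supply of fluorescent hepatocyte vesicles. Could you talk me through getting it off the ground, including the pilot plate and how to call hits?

I'd run an arrayed screen with one siRNA pool per gene, measuring binding at 4°C to separate docking from uptake. LX-2 cells are a practical starting point. Primary stellate cells activate on plastic, so save them for confirmation unless activation state is central to your question.

Use the pilot to settle transfection and vesicle dose. Reverse transfect about 3,000 to 5,000 cells per well, comparing 10 and 25 nM siRNA with 0.1 to 0.3 µL RNAiMAX. Include nontargeting siRNA, a lethal siRNA to report delivery, and EXT1 as a candidate positive. Heparin at 10 to 100 µg/mL is a candidate blocking control. Aim for at least 70% knockdown by qPCR, and test three vesicle doses to find one below saturation.

EXT1 knockdown could move binding either way. Heparan sulfate aids attachment in some systems but can be a barrier on fibroblasts, even when heparin blocks binding. Check the direction in your cells with heparinase I and III against mock-treated pilot wells, and set exposure so that about five times the control signal stays on scale.

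At 72 hours, chill the cells, add vesicles for an hour, wash three times in cold buffer, and fix. Keep calcium and magnesium present, since integrins and many lectins need divalent cations. Stain nuclei and cell outlines without detergent, then image about nine fields per well and measure vesicle signal per cell area. A Z′ above 0.5 is excellent, and around 0.3 is workable with replicates.

Split the library across two plates, filling the outer wells with buffer. Each then holds 30 genes, at least eight scattered nontargeting wells, positives, and no-vesicle and dye-only controls. Run three independent transfections with different layouts, using one pooled, aliquoted vesicle batch.

Subtract background and normalize to each plate's nontargeting median, since a targeted library may contain many real hits. I'd call increases or decreases of at least 30% and three robust standard deviations of the controls, in the same direction in two of three runs. Flag wells with over 30% cell loss or marked shrinkage, because integrin knockdown can mimic reduced docking.

Confirm hits with two individual siRNAs, then a blocking antibody, enzyme treatment or rescue. If nothing scores, check knockdown and try paired knockdowns, since receptors often cover for each other.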